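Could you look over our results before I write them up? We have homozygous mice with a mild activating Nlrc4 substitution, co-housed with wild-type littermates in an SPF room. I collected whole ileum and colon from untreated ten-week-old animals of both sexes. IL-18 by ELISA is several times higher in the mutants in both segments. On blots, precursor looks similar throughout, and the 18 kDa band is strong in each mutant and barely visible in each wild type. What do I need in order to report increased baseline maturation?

Mature IL-18 in gut tissue reflects both the response to resident microbes and any extra cleavage caused by a mutation. When microbes drive wild-type levels high enough, the genotypes look alike, and it takes germ-free animals to separate them. Your wild types have hardly any cleaved IL-18, and your mutants stand well above them. Nothing is hiding the effect, so finish the ordinary littermate comparison.

Normalize each ELISA value to tissue weight or total protein. Treating the mouse as the unit, estimate the mutant-minus-wild-type difference and its confidence interval separately for ileum and colon, accounting for sex and litter. Quantify the 18 kDa and 24 kDa bands against a loading control on unsaturated exposures, and show one animal per lane. More cleaved product with similar precursor is what supports the word "maturation."

You can then report increased baseline IL-18 maturation under SPF housing. Leave caspase-1 dependence, the producing cell type and any link to disease open, since each needs its own experiment.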